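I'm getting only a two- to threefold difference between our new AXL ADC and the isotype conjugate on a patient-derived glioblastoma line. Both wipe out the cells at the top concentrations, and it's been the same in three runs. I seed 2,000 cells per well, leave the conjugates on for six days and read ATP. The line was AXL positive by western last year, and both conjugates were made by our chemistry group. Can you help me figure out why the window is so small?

My best bet is that six days of continuous exposure is letting antigen-independent killing catch up, through free or released payload and nonspecific uptake. Killing by both conjugates at the top concentrations is common, so look at the absolute IC50s. An isotype that kills at low nanomolar levels suggests free drug, an unstable linker or a very potent payload. If both need tens of nanomolar or more, suspect weak AXL delivery.

Low surface AXL is the next likeliest cause, since patient-derived lines drift with passage and medium, and last year's western doesn't establish surface expression. Run live-cell flow with the ADC, its parent antibody and the isotype, titrating well above Kd and using gentle dissociation and MDA-MB-231 as a positive control. If AXL is low, thaw an earlier passage or change models. If only the parent binds well, conjugation has damaged binding, so try lower loading or another attachment site.

Meanwhile, ask chemistry for free drug, aggregation by SEC and drug-to-antibody ratio on both lots. Even 1% free payload can matter, and aggregates or higher loading can make the isotype unusually toxic. If desalting weakens isotype killing, repurify both.

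For the next assay, compare continuous exposure with a 4-hour and a 24-hour pulse, washing and reading everything on day six. Use threefold dilutions from 100 nM down to about 5 pM, and include free payload, the positive line, and ADC plus excess unconjugated antibody (about 1 µM, added 30 minutes earlier). Check that untreated cells are still growing on day six, since slow growth or confluence blunts tubulin payloads. If washout widens the window and competition removes it, targeting works and you can adopt the pulse.

If AXL is plentiful and the conjugates are clean, but only the positive line shows a window, check lysosomal delivery with a pH-sensitive dye. Poor uptake calls for another epitope, whereas weak sensitivity to free payload calls for another payload class.

If both lines show little window, check affinity, since background killing can begin before a moderate, fast-dissociating binder occupies much AXL. Estimate occupancy as C/(C + Kd), with C set to the isotype's IC50. If that is low but the ADC binds specifically and internalizes, don't drop it on this assay. Such binders can penetrate tumors well, though they may disappoint with sparse antigen or no bystander activity. Test it against the isotype in xenografts at stepped-down doses, following regrowth for six to seven weeks.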